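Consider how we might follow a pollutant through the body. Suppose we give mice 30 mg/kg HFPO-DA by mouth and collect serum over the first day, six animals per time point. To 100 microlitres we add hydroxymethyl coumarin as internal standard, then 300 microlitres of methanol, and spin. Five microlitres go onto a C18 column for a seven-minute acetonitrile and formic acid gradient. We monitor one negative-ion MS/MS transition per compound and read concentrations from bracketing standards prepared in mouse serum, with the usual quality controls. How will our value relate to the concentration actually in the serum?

Protein precipitation with LC-MS/MS was developed for small drugs in plasma. It relies on the analyte being stable, released from protein by solvent and distinguishable from the background. HFPO-DA fits well: it resists metabolism, and methanol disrupts its non-covalent binding to albumin.

With one transition, a surviving serum component could be counted as analyte or internal standard. It would have to match retention time, precursor and fragment, though, and be abundant. Your dose should give roughly micrograms to tens of micrograms per millilitre, so a 10% error would need interference equivalent to hundreds of nanograms per millilitre or more. That is implausible for this fluorinated acid, and your serum blanks would reveal a background in either channel.

The coumarin won't track ion suppression as closely as labelled HFPO-DA would. However, your standards share the samples' matrix and extraction, so average suppression and recovery cancel, leaving modest differences between animals.

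Your value should therefore match the true total serum concentration, bound plus free, within ordinary assay error of roughly 15%, with no substantial bias. Dilute high samples with blank mouse serum so that they stay within the bracketing standards.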